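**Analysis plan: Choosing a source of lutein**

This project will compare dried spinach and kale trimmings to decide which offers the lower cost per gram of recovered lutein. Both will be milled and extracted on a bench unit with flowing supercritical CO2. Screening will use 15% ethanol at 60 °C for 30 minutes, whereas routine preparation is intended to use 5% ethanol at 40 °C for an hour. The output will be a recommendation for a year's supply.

Cumulative yield will first be measured for each feedstock under the intended routine conditions. Screening yields cannot stand in for it, because less ethanol or cooling can lower the plateau, as happens with marigold faradiol esters. Assuming that the longer run recovers the difference could understate costs and favour the wrong supplier. Since results differ between labs and some mild extractions nearly catch up, neither outcome will be presumed for these leaves.

Ten-minute fractions will be collected for an hour under both sets of conditions. Lutein will be quantified by calibrated chromatography and summed per gram of dry feed, with no common final yield imposed on the curves.

A routine curve that flattens below the screening yield will trigger stronger settings, with ethanol and temperature optimized jointly. For a curve that keeps rising, each late interval will be retained only when its lutein is worth more than the time and solvent it uses.

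Unit cost will equal feed, solvent and operating costs divided by the lutein measured at the selected stopping time. We will recommend the feedstock with the lower unit cost, together with the settings that achieve it.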